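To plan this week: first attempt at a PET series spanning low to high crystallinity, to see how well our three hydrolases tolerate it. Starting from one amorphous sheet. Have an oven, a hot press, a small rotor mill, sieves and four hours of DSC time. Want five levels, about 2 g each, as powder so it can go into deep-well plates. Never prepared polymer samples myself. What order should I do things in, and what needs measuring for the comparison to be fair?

Anneal first, then mill, sieve and measure, because powder sticks together in the oven and milling can change the polymer's structure. You can skip the press.

1. Cut five 8 to 10 g portions, allowing for sieving losses, and dry overnight at 50 °C.
2. Trial offcuts at 120 °C between preheated, foil-lined metal plates, using haze as a rough guide to timing.
3. Leave one portion amorphous. Try roughly 3, 6 and 20 minutes at 120 °C for the next three, and an hour at 180 °C for the last. Quench in cold water. Expect a range from under 10% to about 40%.
4. Chill small snippets in liquid nitrogen, or dry ice if necessary, and mill in short bursts with ventilation. Warm amorphous PET smears, and can become more rigid and less digestible without gaining crystallinity.
5. Keep the same sieve fraction throughout, say 150 to 300 µm. Wash off fines, dry at room temperature and compare sizes under a microscope, since crystalline samples shatter differently.
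6. Run 5 to 10 mg of each powder from 30 to 290 °C at 10 °C/min. Percent crystallinity is first-heat melting enthalpy minus cold crystallization enthalpy, divided by 1.40 J/g. Also record the heat capacity step at the glass transition, which measures the mobile amorphous material enzymes prefer.

Five runs take about three hours, leaving time for unmilled sheet and perhaps one repeat. If your amorphous powder's step is clearly smaller than the sheet's, mill a fresh portion colder. The middle levels are easiest to miss, so save spare sheet. Plot initial rates against measured crystallinity, normalizing each enzyme to its amorphous result.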